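Any fixed protocol gives an advantage to the candidates that happen to work best under it. The others can look as though they don't work at all.

Take an antibody against BAK, a protein that triggers cell death. Mix the two on ice before the assay, and it blocks human BAK but appears useless against mouse BAK. Mix them warm, and it blocks the mouse protein too. Binding there is slower, possibly because part of the protein has to shift first.

So success with one partner doesn't validate the conditions for the next. Keep that in mind as we go to the seashore.

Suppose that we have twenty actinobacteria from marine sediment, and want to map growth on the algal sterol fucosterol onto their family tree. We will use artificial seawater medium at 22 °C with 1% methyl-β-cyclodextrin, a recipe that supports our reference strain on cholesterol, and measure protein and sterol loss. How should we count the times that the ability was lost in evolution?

Look first at where the zeros come from. A recipe proven for one pairing is judging twenty others, and wherever it fits badly, ability will be recorded as absence. The reference strain is our human BAK, and cyclodextrin is our ice. Each false zero could become an evolutionary loss that never happened.

With fucosterol that remains a suspicion, and the antibody offers us no mechanism or cure. What we know from cholesterol and testosterone is that the right carrier depends on both strain and steroid, for reasons unknown. You can't infer it from solubility or from another steroid.

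So test each isolate three ways: without carrier, with the cyclodextrin, and with 0.05–0.5% tyloxapol. Check tolerance, and match each with sterol-free and uninoculated controls. Put a zero on the tree only when none gives reproducible net growth with removal.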